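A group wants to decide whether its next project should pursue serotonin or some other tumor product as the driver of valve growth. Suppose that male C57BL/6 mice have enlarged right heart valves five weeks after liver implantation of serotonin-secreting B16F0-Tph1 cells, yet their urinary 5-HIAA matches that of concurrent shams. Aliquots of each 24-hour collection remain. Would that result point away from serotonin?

Most people would first equate unchanged 5-HIAA with unchanged serotonin exposure. But 5-HIAA records whole-body breakdown, which does not fix the serotonin concentration at a valve. In this model it can stay flat while urinary serotonin rises, for reasons still unknown. The parent compound must therefore be measured too.

Let a mouse excrete amounts S of serotonin and C of creatinine in a daily urine volume V. The measured concentrations are S/V and C/V, so their ratio, S/C, cancels dilution. Taking y = log10(S/C) turns fold changes into differences. Then D = mean y in tumor mice − mean y in shams, and 10^D is the ratio of geometric means. It reflects relative serotonin excretion if creatinine output is similar between groups.

Confirm quantification with spiked urine, then calculate D and its confidence interval for both markers. Labs' results disagree, so check which one separates these groups.

A positive D could partly reflect tumor burden, and it does not locate the exposure. Keep serotonin as a candidate, and compare its levels in right ventricular and peripheral blood from extra mice before redirecting the project.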